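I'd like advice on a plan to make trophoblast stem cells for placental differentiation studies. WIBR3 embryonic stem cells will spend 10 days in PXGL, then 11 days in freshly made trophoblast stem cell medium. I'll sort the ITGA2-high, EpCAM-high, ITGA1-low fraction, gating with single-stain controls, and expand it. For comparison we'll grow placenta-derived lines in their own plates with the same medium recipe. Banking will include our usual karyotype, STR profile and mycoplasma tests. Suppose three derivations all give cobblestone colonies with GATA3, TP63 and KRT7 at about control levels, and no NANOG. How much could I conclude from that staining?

Suppose the banked lines later proved not to be converted trophoblast, despite convincing staining. One route would be stray placenta-derived cells, which would thrive in this medium, pass the sort and stain exactly like the controls. Even a small transfer could matter, and neither staining nor single-stain gating controls would reveal it. However, the lines are grown in separate plates, the medium is fresh, and contamination would have to recur in three derivations. The planned STR profile also addresses it directly, because a placental takeover would carry another donor's genotype. Provided the profiles are compared with parental WIBR3, this is unlikely to go unnoticed.

A second route would pass STR testing. WIBR3 cells could become another epithelium, such as amnion or surface ectoderm, which can also express GATA3, TP63 and KRT7 without NANOG. This is mainly a concern with primed starting cells. Naive cells readily make trophoblast, and selection and sustained expansion in this medium favour it, so a wholly mistaken identity is the less likely outcome, assuming the PXGL reversion worked.

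The staining would therefore support reproducible derivation of trophoblast stem-like cells that have left pluripotency and resemble the placental controls for these markers. With a WIBR3 STR match, they can reasonably be called converted embryonic stem cells, and the plan is sound. Staining alone does not establish potency or full equivalence to placental lines. ELF5 promoter hypomethylation and C19MC microRNA expression would firm up identity, while forming hCG-secreting syncytia and HLA-G-positive extravillous cells in the intended studies would establish bipotency.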